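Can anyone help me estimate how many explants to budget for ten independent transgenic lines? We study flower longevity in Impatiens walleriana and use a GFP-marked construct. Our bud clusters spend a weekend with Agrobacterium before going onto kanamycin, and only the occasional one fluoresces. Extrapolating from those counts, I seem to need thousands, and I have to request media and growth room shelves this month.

Extend co-culture to six days, then recalculate. A weekend barely transforms these clusters, so your estimate is probably inflated. They need six or seven days, which you can allow by using agar-free filter paper with just 40 µL or so of medium per 100 mm dish. That suppresses overgrowth for up to ten days.

Around 30% may then fluoresce, but the evidence is slim, so pilot it. Fluorescence also overstates stable yield. Divide ten by the fraction of inoculated clusters giving a rooted, molecularly confirmed line, counting each cluster once, and add a margin.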